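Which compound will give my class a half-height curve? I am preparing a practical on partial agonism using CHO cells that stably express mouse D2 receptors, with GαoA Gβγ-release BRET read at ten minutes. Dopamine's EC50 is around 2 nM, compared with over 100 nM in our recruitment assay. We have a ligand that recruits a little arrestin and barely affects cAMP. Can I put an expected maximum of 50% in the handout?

Best answer: Printing 50% would probably understate the plateau by half. Dopamine's potency gap suggests enough spare receptors for even your weak ligand to saturate GαoA signalling, so expect 95-100%. Demonstrate partial agonism with arrestin or Gαi1 instead. Different heights would not prove bias, which requires comparing operational-model log(τ/KA) values between pathways after subtracting dopamine's. Experience varies between labs and may not carry over to mouse D2 in CHO cells, so try aripiprazole before class. If it matches dopamine, your GαoA plateaus cannot rank efficacy.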